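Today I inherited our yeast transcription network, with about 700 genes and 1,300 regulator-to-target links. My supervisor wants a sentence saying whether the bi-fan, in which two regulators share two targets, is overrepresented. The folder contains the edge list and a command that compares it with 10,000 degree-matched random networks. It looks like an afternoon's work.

A quick answer could mistake one run's narrow wandering for overwhelming significance. Edge switching makes each network from the last, and another seed might tell a very different story. I need at least four independently seeded runs, with their bi-fan distributions overlaid and verdicts compared. Disagreement means more switching before and between samples, and lasting disagreement means writing "unresolved."

I could also answer the wrong question. Many programs test concentration, here bi-fans divided by all connected four-gene subgraphs, which can fall while the count rises. I am choosing count now and will report both.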